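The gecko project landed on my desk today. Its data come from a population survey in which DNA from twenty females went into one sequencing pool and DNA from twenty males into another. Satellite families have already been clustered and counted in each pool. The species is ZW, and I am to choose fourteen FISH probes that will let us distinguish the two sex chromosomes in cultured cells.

Does pooling let me simply sort by sex bias? It lowers the risk that one animal's oversized autosomal array produces a spectacular ratio and a large excess, though it does not remove it. But the pools still measure R = (A_female + Z + W) / (A_male + 2Z), and averaging does not shrink the autosomal amount A. With A = 100, Z = 1 and W = 9, I would get only 110/102. Nor can any number of donors reveal that a repeat lies on opposite arms of Z and W.

My main decision, then, is to protect seven places from the ranking altogether. Satellites known from other geckos' sex chromosomes get first claim. Next come those in a RepeatExplorer supercluster with ribosomal DNA, especially if silver staining puts a nucleolar organizer on our suspected pair. Clearly tandem families fill what is left, some from the top of the abundance table and some near 0.1–0.25% of the genome. The biggest could just light every centromere or scatter everywhere, which I will learn by trying a few on both sexes.

For the other places, up to seven, I will normalize each pool to its library size and accept R ≥ 2, no male reads or R < 0.75. I will take the most abundant in each direction before moving down. A family under 0.02% stays in contention if it meets either female-biased criterion, because it might label W alone despite its noisy count.

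Then I need spreads from several geckos of each sex, preferably including pool donors. I will note brightness, arm, position and number of sites, and use two-color FISH with a second marker to orient anything on both chromosomes. A difference has to recur across animals, because Z itself can be polymorphic.

I should tell the group that the allocation and abundance bands are rough guides, with especially thin support for rare families. If this pair has hardly diverged, no satellite may separate it.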